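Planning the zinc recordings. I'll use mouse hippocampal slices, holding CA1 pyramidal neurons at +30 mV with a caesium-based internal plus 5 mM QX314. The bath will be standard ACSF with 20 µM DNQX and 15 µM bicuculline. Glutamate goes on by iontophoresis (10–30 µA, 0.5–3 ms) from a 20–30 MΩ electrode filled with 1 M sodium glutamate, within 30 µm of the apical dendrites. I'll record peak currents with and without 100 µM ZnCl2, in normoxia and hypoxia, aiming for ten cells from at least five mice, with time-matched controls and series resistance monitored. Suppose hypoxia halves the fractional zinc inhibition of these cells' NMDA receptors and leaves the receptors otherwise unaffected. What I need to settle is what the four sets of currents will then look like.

Let's start with what carries the current. With AMPA, kainate and GABA-A receptors blocked, glutamate at +30 mV gives us an outward NMDA current. Magnesium block and voltage-dependent zinc block are largely relieved, leaving mainly allosteric zinc inhibition.

Zinc dose-response curves generally come from exposed cells in simple solutions. We have a slice that binds zinc and standard ACSF whose phosphate can precipitate it, so free zinc will be well below 100 µM. Would we lose the effect? GluN2A receptors respond to nanomolar zinc and GluN2B receptors to low micromolar zinc, so the loss would have to be nearly complete. We should retain clear inhibition, provided we allow equilibration and match zinc preparation, CO2 and pH in both conditions.

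Iontophoresis also assumes steady delivery and clearance. Your 10–30 µA through 20–30 MΩ would require 200–900 V, beyond most iontophoresis units, so check the units and the delivered current. A voltage-limited pulse can still give reproducible responses, and our ratios need only a stable, submaximal dose. Severe hypoxia could impair glutamate uptake or trigger anoxic depolarization, but brief local pulses measured at their peak should be fairly robust before that point. A large shift in holding current would tell us to stop.

We therefore expect four sets of outward currents, with the two zinc-free sets about equal. If we call those 100 and zinc removes a fraction f in normoxia, the zinc currents will be 100(1 − f) in normoxia and 100(1 − f/2) in hypoxia. For illustration, 60% inhibition gives us 100 and 40 in normoxia, and 100 and 70 in hypoxia. Zinc still reduces the current in both, but by half as much in hypoxia, so the current in zinc is larger there. Your normoxic recordings will supply the actual value of f.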